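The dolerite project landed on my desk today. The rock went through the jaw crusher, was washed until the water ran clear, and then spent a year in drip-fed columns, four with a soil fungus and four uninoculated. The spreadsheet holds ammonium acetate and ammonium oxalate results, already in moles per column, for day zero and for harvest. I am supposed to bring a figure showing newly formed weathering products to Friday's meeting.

My instinct is to plot harvest minus day zero, but that assumes the rock's own contribution stays fixed. Even washed, newly crushed grains can give these reagents more than weathered grains do, probably from damaged surfaces that leaching removes. My difference would be new material minus lost extractability, and it could fall below zero despite real precipitation.

I will plot both dates side by side, labelled only as acetate-extractable and oxalate-extractable. For the fungal effect I will subtract the uninoculated mean from the inoculated mean, since both had a year's leaching. The caption will call this a relative effect.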